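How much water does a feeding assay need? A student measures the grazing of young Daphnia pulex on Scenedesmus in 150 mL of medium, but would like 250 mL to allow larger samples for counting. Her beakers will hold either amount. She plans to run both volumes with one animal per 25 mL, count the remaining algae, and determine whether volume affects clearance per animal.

Topping up the same beaker changes the shape of the water along with its volume. As the ratio r of water depth to internal diameter rises, Daphnia rest more, swim more slowly and clear less, probably because they spend longer climbing against gravity. Widening at fixed depth generally raises clearance, so that design is also confounded. Neither ample oxygen nor grazer-free controls remove a change in the animals' own feeding.

The student should measure r in her existing assay and preserve it, choosing diameter D = (4V/(πr))^(1/3) and depth h = rD, in millilitres and centimetres. If r is 0.5, 150 mL stands 7.3 cm wide and 3.6 cm deep, while 250 mL needs 8.6 cm and 4.3 cm.

Each geometry needs about six grazed vessels and six controls, with matched animal size, stocking density, food and mixing. Clearance is V × ln(Cc/Cg)/(Nt), for final control and grazed densities Cc and Cg, N animals and duration t.

Proportional scaling has not been directly tested and still alters absolute depth. If possible, she should repeat both volumes at a second ratio and test the interaction.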